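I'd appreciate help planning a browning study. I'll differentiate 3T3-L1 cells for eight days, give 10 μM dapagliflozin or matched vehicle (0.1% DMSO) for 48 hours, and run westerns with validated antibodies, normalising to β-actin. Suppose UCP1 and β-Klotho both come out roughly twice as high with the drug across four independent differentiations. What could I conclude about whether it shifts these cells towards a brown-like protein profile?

A western normalised to β-actin reports each protein relative to that reference, so two targets doubling together could in principle mean that actin had halved. Actin does fall as 3T3-L1 cells become adipocytes, but most of that change is over by day eight, and both groups share the same differentiation. A further drug-specific halving within 48 hours is unlikely, and it would be obvious in the actin bands at equal protein loading.

With validated antibodies, matched DMSO and four independent differentiations, you could therefore conclude that 10 μM dapagliflozin shifts these cells towards a more brown-like protein profile, as judged by these markers. UCP1 carries most of the weight because it is the defining protein of brown and beige adipocytes. β-Klotho, the co-receptor for FGF21, is also abundant in white fat, so its rise is supporting evidence that fits greater sensitivity to a browning signal. Since 3T3-L1 cells start with very little UCP1, describe the doubling as a modest shift in expression. Whether they also produce more heat is a separate question for respirometry.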